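What survives a collection step is a poor guide to the whole if one kind of material escapes more readily than the rest. My reading on seawater makes this concrete. The smallest microbes pass through standard sterilising filters, so the captured community is skewed toward larger types. Finding the missing cells means examining the liquid that would normally be thrown out.

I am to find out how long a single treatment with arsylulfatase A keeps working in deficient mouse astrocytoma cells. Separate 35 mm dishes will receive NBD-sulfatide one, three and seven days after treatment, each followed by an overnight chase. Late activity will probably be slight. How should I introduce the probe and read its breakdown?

Each dish also has a retained part and a liquid part, and sampling one will miss whatever favours the other. Cells stand in for the filter, and labelled products for the small microbes, although products escape by export. Most leave, so cell extracts could make the treatment seem to wear off early.

I will read turnover from the 18-hour chase medium at every time point, using C18 extraction followed by thin-layer chromatography.

Sensitivity also depends on the carrier. FuGENE HD gives this line three to four times as much sulfatide as albumin does, probably through the charge attraction that lets it carry DNA. For each 6-hour loading, I will dissolve 5 nmol of probe in 1.5 µL methanol and mix in 1.5 µL FuGENE HD.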